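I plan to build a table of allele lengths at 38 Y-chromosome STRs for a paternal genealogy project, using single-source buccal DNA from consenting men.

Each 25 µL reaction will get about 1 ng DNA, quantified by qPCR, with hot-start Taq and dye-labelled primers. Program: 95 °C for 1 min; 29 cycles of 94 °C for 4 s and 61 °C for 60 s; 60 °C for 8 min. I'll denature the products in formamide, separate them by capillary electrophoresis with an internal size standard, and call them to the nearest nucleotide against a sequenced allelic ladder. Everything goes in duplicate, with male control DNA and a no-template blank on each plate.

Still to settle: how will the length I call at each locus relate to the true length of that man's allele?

Let's start with what STR typing was built for: nanogram amounts of reasonably intact human DNA, with short amplicons containing mostly tetranucleotide repeats. It relies on the true allele being the dominant product and migrating like its ladder counterpart. Our single-source buccal DNA fits well, and because the ladder shares the dyes and repeat structures, mobility offsets largely cancel.

We might worry that eight minutes is too short for Taq to add its untemplated adenosine to every product. To shift a call by one nucleotide, the unadenylated form would have to dominate in our sample while the adenylated form dominated in the ladder. With 1 ng of template and typical STR primers, which are designed to favour addition, we would expect a small shoulder at worst. The male control will show whether any locus needs a longer hold.

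Next we consider slippage during PCR. It produces stutter, mostly one repeat shorter, at roughly 5–15% of the main peak for tetranucleotides and somewhat more for trinucleotides. To mislead us, stutter would have to rival the parent peak. We start with roughly 150 Y chromosomes, so one early slip cannot take over, and 29 cycles should leave the true allele clearly tallest.

So we should expect the called length to equal the man's true allele length, to the nucleotide, at essentially every locus that amplifies cleanly, with no systematic correction. We enter the ladder-calibrated call, since the raw size from the internal standard can be offset. If the panel includes multicopy loci such as DYS385, we record their alleles as an unordered set, and we note that DYS389II includes DYS389I.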